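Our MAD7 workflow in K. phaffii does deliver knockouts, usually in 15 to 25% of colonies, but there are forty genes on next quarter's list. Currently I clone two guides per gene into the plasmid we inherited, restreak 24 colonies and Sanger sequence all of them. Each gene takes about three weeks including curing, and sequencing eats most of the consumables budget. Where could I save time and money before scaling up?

Your biggest saving is to stop restreaking and sequencing every colony.

1. Express both guides from one plasmid, cutting 200 to 500 bp apart, and screen for deletions by colony PCR. Pilot this on three genes, since double cuts may be rarer than indels.
2. Restreak only two or three hits, without selection to start curing, then confirm the sequence and plasmid loss in the final clones.
3. If deletions are scarce, pool barcoded amplicons for nanopore sequencing, or Sanger sequence eight colonies at a time. At 20% knockouts, eight gives an 83% chance of a hit.
4. Clone by Golden Gate and run staggered batches of twelve genes.

Before scaling, check your inherited plasmid's NLS, since SV40 often limits MAD7 in K. phaffii. Codon version matters too, so test your plasmid against one pairing the host's Set7 NLS with a validated human-codon MAD7, as the gain isn't guaranteed. Also try two extra days of selective outgrowth. Doubling efficiency would halve your screening.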